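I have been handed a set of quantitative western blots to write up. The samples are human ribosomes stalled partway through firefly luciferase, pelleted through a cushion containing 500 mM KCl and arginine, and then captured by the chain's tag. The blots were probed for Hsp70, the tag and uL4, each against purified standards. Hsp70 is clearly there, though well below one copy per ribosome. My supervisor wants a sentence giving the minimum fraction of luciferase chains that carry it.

A minimum only makes sense if this band comes from Hsp70 on luciferase, and a blot cannot tell me that. I notice that nobody probed the small subunit. That cushion could have removed it, loosening interface proteins such as eL24 and giving Hsp70 somewhere new to bind. The uL4 band would look just the same.

I will reprobe for a 40S protein and eIF6, normalising to uL4 alongside intact 80S. Loss of the first and gain of the second would mean an uncovered 60S. I also need shorter and longer constructs, spanning folding states, through the same cushion. If Hsp70 stays level as eIF6 does, I should suspect a shared site.

Location matters most, so I will send material for crosslinking mass spectrometry, searched against everything in the particle. Luciferase links to uL29 would show that the chain is detectable.

If Hsp70 is level and touches only the ribosome, my sentence will say "probable background". Length dependence plus luciferase links would support binding. The exposure idea is thinly tested, and missing links cannot exclude engagement in cells.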